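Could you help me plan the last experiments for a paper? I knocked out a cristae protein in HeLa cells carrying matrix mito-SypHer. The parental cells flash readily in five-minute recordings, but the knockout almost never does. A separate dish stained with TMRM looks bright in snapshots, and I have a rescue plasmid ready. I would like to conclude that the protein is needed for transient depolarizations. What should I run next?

Your knockout may still depolarize at the normal rate and simply lack the alkalinization that SypHer reports. Bright snapshots cannot settle that, so put both reporters in the same cells.

Load parental, knockout and rescued cells with 4 nM TMRM. Film at 37°C with concurrent 488 and 561 nm excitation, leaving no more than a second between frames.

Let TMRM alone define the events, counting each abrupt, reversible fall beyond noise once per synchronous region. Then use SypHer to confirm focus and see whether a flash began within about one frame. Collect some 60–200 events per line over at least three sessions.

Plot depolarizations per minute beside the percentage accompanied by a flash, cell by cell. Fewer depolarizations would support your claim. A normal rate with a reduced percentage would instead implicate the pH response. Rescue may be only partial.

Rule out unhealthy cells and poor SypHer range as well. The evidence across labs is mixed, so check that your own parental line reaches about 90% before interpreting the mutant.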